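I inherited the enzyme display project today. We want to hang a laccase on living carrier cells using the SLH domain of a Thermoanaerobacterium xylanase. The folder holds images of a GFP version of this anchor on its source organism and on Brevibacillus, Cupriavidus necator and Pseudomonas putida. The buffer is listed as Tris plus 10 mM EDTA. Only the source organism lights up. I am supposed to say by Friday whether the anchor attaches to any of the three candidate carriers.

My first impulse is to say no. But our carriers will have undisturbed surfaces, and I have no picture of one. EDTA can disrupt an S-layer on Brevibacillus and pull lipopolysaccharide off the other two. If the anchor grips those layers, I could get exactly these blank images. For now, all three are unresolved.

Could I save time by repeating only Brevibacillus? The Gram-negatives presumably lack the textbook ligand, a polysaccharide attached to peptidoglycan. Still, that says nothing about what else the domain might bind outside. Everything needs an untreated partner.

I will grow all four to exponential phase, wash them and divide each between two tubes of 50 mM Tris-HCl, pH 7.4, only one containing 10 mM EDTA. I will try about 0.16 µM probe for an hour at 37°C, followed by two washes.

I would want to trust a surprise positive, so I need GFP alone and an anchor with its conserved binding arginine swapped for alanine. That mutant goes onto the source organism first, since it is useless as a control if it still binds. I will also match each field to phase contrast and ignore broken cells, which might be sticky.

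Any carrier that lights up untreated stays on my shortlist, even if its partner is dark. Light in both tubes would fit an anchored ligand, though perhaps not the same one in each. Extra light with EDTA would suggest hidden or occupied sites. If neither tube lights up, I can report no detectable binding for that strain.

Should EDTA abolish a signal, I will treat fresh cells, wash, replace divalent cations and add probe. A returning signal would point toward cation dependence over ligand removal. The precedent here is slim and involves another domain, so I won't promise a carrier until I have looked.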